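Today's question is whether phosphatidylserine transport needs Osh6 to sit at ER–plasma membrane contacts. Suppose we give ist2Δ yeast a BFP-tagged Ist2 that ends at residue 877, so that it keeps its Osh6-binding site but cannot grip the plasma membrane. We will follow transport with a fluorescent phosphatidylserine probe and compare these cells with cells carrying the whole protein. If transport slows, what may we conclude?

Misplaced, apparently aggregated protein is what this truncation gives, rather than an even coating of the ER. Slow transport could therefore mean that working Ist2 is missing. A substitute plasma membrane anchor restores localization, but also restores the attachment we wanted gone. Laboratories disagree on how the truncation behaves, so image yours alongside full-length Ist2 and an ER marker. If it fails, try an untested alternative, such as a different tag or endpoint, and look again. Credit Osh6 relocation only when your construct is intact, fills the ER and brings Osh6 with it.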